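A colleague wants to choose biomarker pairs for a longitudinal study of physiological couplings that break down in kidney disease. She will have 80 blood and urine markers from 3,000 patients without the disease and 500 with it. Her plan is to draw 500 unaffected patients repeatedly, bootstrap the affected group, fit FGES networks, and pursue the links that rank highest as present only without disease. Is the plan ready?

Her shortlist depends on links unique to the larger group, where discarding patients buys no gain in area under the ROC curve over full-size bootstrapping. She should resample both groups with replacement at 3,000 and 500, then rank links by their frequency in unaffected graphs minus their frequency in affected graphs. Weak shared links can still masquerade as lost couplings. The advice holds for artificial differences but is unproven between real patient groups. She should adopt full-size bootstrapping and confirm it on simulations resembling her cohorts before committing the pairs.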